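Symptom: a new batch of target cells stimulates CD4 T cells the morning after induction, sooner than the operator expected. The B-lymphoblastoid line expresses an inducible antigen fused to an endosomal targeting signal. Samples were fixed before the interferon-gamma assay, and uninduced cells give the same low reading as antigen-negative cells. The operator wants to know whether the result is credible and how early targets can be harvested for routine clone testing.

Accept the timing. Delays of days arise when class II must draw on a slowly accumulating nuclear protein. Measuring replenishment then requires stripping cells that already present, using pH 3.1 buffer for 20 minutes on ice, and reculturing them.

This antigen is sent directly to endosomes, so presentation within about half a day is expected, and the uninduced control argues against leaky expression. No stripping is needed. Subtract background from the ordinary induction series and harvest at the earliest time that gives a reproducible response strong enough for clone testing.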